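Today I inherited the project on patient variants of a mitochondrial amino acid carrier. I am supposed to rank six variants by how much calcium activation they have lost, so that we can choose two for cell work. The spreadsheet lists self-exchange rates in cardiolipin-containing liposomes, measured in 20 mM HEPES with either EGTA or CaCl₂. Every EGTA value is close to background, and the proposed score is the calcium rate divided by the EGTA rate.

I cannot rank lost activation until I know that the wild type has any. These EGTA samples contain anionic lipid with almost no salt or divalent cations, which can itself eliminate transport. Calcium could simply be rescuing the membranes, leaving my score as activity divided by noise. Above all, I need magnesium in both conditions and a sensor-free control.

1. I will treat buffers with 3 g/L Chelex before adding magnesium, and check residual calcium by ICP-MS if available.
2. I will strip each protein with 50 mM EGTA plus 50 mM EDTA for 30 minutes, then desalt into 5 mM EGTA. EDTA must go because it binds magnesium tightly.
3. I will reconstitute with 5 mM EGTA and about 3 mM ultrapure MgCl₂, keeping magnesium in gel-filtration and wash buffers.
4. My calcium-free buffer will be 20 mM HEPES, pH 7.4, with 5 mM EGTA and 1.5 mM free Mg²⁺. Total magnesium equals free + total EGTA × free/(Kd + free), using the apparent Kd for my pH, temperature and ionic strength.
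5. My calcium buffer gets about 6 mM CaCl₂, leaving 1 mM free. With EGTA saturated, about 1.5 mM total magnesium suffices. I will readjust the pH.
6. I will run the transport domain alone in both buffers. Similar stimulation would mean that the sensor is not responsible. If it is inactive without calcium, I will titrate magnesium to a plateau.
7. I will test a folded mutant with alanines replacing the calcium-coordinating residues. Full activity would argue against magnesium or trace calcium activating that site.
8. I will normalise initial rates to moles of protein actually incorporated.

I will rank calcium responses only if the wild type responds and neither control does. Otherwise, I will compare transport activity itself. The artefact is known from one carrier and destabilisation is only inferred, so I will measure leakage before asserting that mechanism.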